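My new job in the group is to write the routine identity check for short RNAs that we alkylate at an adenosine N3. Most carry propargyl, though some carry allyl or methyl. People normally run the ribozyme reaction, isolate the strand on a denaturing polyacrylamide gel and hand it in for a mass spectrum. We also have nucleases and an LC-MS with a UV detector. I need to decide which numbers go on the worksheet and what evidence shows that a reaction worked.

An alkyl group on N3 leaves adenine open to attack by water at C2, and these samples are purified before anyone measures them. The ring opens to a formamide, which goes on to lose its formyl group and become an aminoimidazole. A worksheet listing only the added alkyl mass would therefore reject successful reactions.

I will start by giving each group three entries: Δ for the intact adduct, Δ + 18.01 for the formamide and Δ − 9.98 for the aminoimidazole. For propargyl, these are +38.02, +56.03 and +28.03 Da. For allyl, they are +40.03, +58.04 and +30.05 Da. For methyl, they are +14.02, +32.03 and +4.03 Da.

The most important instruction comes next. Propargylated RNA should read +38 when fresh from the reaction and +28 after the gel, with essentially nothing left at +56. Allyl and methyl adducts convert only partly, so a mixture of all three forms is acceptable for them.

Each submission must include crude, purified and unmodified samples. That makes the 10 Da loss visible and keeps anyone from reading +28 as two methyls, a formyl group or a broken alkyne. Propargyl samples then get a small copper-catalysed reaction with biotin azide, where a gel shift confirms that the handle still works.

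Unclear propargyl cases go on to nucleoside digestion and positive-mode LC-MS. We will extract m/z 306.12 (intact), 324.13 (formamide) and 296.13 (aminoimidazole). If the first persists, we will compare its retention time with standards of the stable N1, N6 and 2′-O isomers. UV alone will not do, since the aminoimidazole appears faint at 260 nm and can hide under guanosine.

Finally, I will note the limits. Propargylated 1-deazaadenosine and 7-deazaadenosine remain at +38, the former with some depurination, and deoxyadenosine also gives an apparently abasic product. The mechanism is inferred from short RNAs and its timing is unsettled, so any other workup requires looking for all three states.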